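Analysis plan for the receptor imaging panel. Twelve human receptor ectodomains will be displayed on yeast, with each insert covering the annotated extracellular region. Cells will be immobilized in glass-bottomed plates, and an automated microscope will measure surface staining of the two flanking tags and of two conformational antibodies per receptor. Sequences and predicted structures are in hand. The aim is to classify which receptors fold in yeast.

No receptor will be classified as misfolded until its boundaries are checked. Annotated ectodomains can include hydrophobic membrane-proximal residues that, like a retained native signal peptide, dim both tags and nearly abolish conformational binding. Wherever such a segment lies outside the fold and required epitopes, we will image versions with and without it in three independent inductions. Each geometric mean cell intensity will be divided by the trimmed version's value, with low ratios implicating the segment. Folding will be judged on the better construct. Because the precedent is one protein, each receptor needs its own comparison.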